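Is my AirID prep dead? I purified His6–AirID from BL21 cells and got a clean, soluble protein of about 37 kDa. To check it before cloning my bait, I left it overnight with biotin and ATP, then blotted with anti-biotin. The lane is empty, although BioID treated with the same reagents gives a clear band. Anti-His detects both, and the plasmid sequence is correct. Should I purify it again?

Keep the prep, because that lane is what you would expect from working AirID too. BioID and TurboID label themselves, but unfused AirID does not do so detectably. It may lack accessible lysines, though the reason is unsettled. The evidence is limited, and more biotin or more sensitive detection might reveal a trace.

Give it something else to label. Incubate your enzyme with biotin, ATP and an AviTag protein that runs well away from 37 kDa, and look for anti-biotin signal at that protein's size. Include a tube without enzyme, especially if the substrate came from E. coli, whose own BirA can biotinylate the tag. A clear increase over that control means your prep is catalytically active.

Wild-type BirA would also pass, so once you have your bait fusion, check that it labels a known partner, using free AirID and a non-binder as controls. The fusion itself may well become biotinylated. If even the AviTag protein stays unlabelled with fresh biotin and ATP, then consider purifying again.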